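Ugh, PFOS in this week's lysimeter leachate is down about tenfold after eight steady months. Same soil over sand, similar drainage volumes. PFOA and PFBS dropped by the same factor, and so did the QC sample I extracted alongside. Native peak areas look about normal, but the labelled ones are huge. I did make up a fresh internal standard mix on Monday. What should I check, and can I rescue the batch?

Your new internal standard mix is almost certainly about ten times too concentrated. Normal native areas divided by huge labelled ones would lower every result, including the QC.

Check Monday's records for a missed 1:10 dilution, the wrong stock or the wrong pipette. Then inject equal dilutions of the old and new mixes, making a fresh one if the old is gone. If they match, check the volume you spiked.

The batch should be recoverable. Requantify with the actual amount added, established from that comparison, provided the calibrants contained the old mix. Confirm that the QC passes, the labelled peaks aren't saturated and the blank shows no significant native impurity from the extra standard. Document the correction.

If those checks fail, re-extract retained leachate, since diluting the extracts won't fix the ratio.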